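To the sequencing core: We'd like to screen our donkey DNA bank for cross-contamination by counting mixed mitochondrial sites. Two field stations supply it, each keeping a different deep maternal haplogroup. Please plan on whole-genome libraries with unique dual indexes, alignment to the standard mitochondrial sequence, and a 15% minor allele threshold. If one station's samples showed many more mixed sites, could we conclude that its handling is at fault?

Thank you for the outline. Reads hopping between libraries on the sequencer would be the customary concern, but your unique dual indexes let us remove nearly all of those.

We notice, though, that the stations differ in the material they send as well as in how they handle it. If the material itself affects a performance score, blame can land in the wrong place. Memory researchers face this when children recall answers to sums: short sums give more memorable answers, so a delay condition containing more of them seems to cause less forgetting than it does.

For you, the built-in difference is distance from the standard sequence. Expect more mixed sites from the station keeping the farther haplogroup, even with spotless technique. Nuclear copies of mitochondrial DNA may be responsible, but that is untested. You could accuse careful staff and throw away sound DNA.

We couldn't draw your conclusion from that alignment, because another lineage's reference inflates apparent mixture despite high depth, mapping quality above 30 and your threshold. We propose mapping every sample identically to a complete reference from each haplogroup, checking whether each looks worse on the other's, and keeping the matched counts. Samples still above the upper quartile plus 1.5 interquartile ranges would then go for an independent contamination test.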